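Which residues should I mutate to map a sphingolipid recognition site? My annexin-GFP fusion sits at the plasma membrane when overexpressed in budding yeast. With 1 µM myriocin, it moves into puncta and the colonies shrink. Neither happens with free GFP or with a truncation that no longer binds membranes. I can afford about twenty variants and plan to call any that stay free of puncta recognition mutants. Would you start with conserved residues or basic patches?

Both of your unaffected controls stay off the membrane, so you do not yet have evidence of a recognition site. Myriocin can send even inert GFP into puncta, and make it harmful, once that GFP carries a plasma membrane anchor. Your scan could simply collect variants that bind membranes poorly or are weakly expressed.

Spend two constructs on that question first. Put the final nine residues of Ras2 on the very end of one GFP, and those of Ste18 on another, using your annexin's vector and promoter. Check that they outline untreated cells, do no harm there and roughly match the annexin in abundance. Run everything at a dose that free GFP cells tolerate well. Count cells with puncta around six hours after induction, and separately calculate treated growth over untreated growth at three days.

If the anchored proteins respond like the annexin, this assay cannot identify your site, and direct liposome binding would be a better investment. If the annexin responds more strongly, map that excess, using only variants that retain normal abundance and membrane localization without drug.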